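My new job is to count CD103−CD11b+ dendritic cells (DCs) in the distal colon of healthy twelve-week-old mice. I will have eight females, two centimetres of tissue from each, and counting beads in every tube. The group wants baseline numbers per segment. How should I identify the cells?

The entire result will rest on a staining pattern standing for a cell type. Patterns earn that status in a limited set of samples, and elsewhere other cells can match them and pad the total. I remember that streptococcal sugar probes, meant for B cells that recognise the sugar, also catch other B cells, probably through sialic acid receptors. Throwing out all the doubtful cells risks losing real ones.

For me, the tempting pattern is CD64−CD11c+CD24+. Colon contains macrophages that fit it, and that also lack F4/80, CD88 and CX3CR1, so I would overcount. Together with a true DC subset, they form a CD14+ fraction of around 30% of the CD103−CD11b+ gate. Both are plentiful distally, so rejecting CD14+ cells would make me undercount.

I'll therefore plot CD14 against CD26 within that gate, using CD103+ DCs as my CD14−CD26+ reference and conventional macrophages as my CD14+CD26− reference. For each mouse, I'll multiply the parent count by the fraction in the two CD26+ gates.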